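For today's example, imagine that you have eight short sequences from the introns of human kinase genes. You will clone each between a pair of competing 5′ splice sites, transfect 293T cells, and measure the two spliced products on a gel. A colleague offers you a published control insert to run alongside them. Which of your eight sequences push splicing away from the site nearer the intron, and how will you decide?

Remember that the borrowed control is a sequence too. In these cells, "neutral" inserts disagree, and published ones can suppress the proximal site. Subtract a suppressor from a suppressor, and you may see nothing.

So build six to nine unrelated, length-matched controls, screened for exonic enhancers, exonic silencers and conserved intronic motifs. Run everything together in triplicate and compute distal over total product. You will see how much your baseline varies, though that is no proof of better calls. Then ask whether each candidate clears the controls' average, their spread and their most suppressive member. Reserve your firmest claims for those that clear all three.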